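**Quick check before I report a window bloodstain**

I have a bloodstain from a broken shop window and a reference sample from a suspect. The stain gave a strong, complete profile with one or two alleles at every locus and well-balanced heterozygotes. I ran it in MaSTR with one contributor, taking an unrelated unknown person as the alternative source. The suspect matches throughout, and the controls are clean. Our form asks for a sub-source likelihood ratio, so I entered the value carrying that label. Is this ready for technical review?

**Best answer**

Yes, send it on with that value.

The label needs care when MaSTR is modelling a mixture. Its "sub-source" output, the Simple LR, combines loci without keeping a person in the same contributor position. That can inflate the result for minor or equal donors, and it can lift non-contributors above 1 when the model includes one person too many. For those samples you would report the Overall LR, labelled "sub-sub-source", which multiplies across loci within each position and then averages the products.

Your stain is plainly from one person, and you modelled it that way. With a single position, there is nowhere else for the suspect to fit at any locus. Put N = 1 into (1/N) × Σᵢ Πₗ LR(i,l), where i is the position and l is the locus, and all that remains is the ordinary product of the locus LRs. The two definitions coincide.

State your propositions and allele frequency database as you normally would. Nothing you describe calls for additional mixture runs.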